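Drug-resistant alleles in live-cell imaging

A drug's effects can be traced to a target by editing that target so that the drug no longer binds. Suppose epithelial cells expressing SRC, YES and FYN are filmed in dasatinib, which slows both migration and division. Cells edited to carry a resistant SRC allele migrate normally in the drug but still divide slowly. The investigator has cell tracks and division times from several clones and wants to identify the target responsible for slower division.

A resistant allele protects only the kinase it encodes. YES and FYN remain blocked, and either could support division while SRC supports movement. Normal migration therefore gives no grounds for moving straight to targets outside the family, however many clones agree.

The most informative experiment is to silence SRC, YES and FYN individually in drug-free cells. Verify that each knockdown spares the other two, and score both behaviors in the same movies. If migration follows SRC and division follows YES, the kinases have divided the work. If nothing changes, silence them in combination.

Support this with two chemically distinct family inhibitors, since dasatinib also blocks other kinases. For treatments acting through a receptor and shared regulator, you would deplete those too, but dasatinib binds the kinases directly. Finally, make the implicated relative resistant and ask whether division recovers in the drug. Without that rescue, the assignment is only probable.

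An outside target becomes the better explanation when verified family blockade spares division, or when protecting all relevant members fails to restore it.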